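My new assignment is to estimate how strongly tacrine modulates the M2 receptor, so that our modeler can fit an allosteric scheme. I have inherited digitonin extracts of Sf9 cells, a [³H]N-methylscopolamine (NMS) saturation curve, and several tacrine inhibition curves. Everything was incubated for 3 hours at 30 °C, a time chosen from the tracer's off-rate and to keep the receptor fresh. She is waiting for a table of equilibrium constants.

Her model assumes equilibrium, and I doubt that even the controls reached it. In these extracts, NMS binding crests at around 20 minutes and then descends to a steady level lasting from hour 9 to hour 21. This looks like sites slowly moving to weaker binding, a process the off-rate does not reveal. The inherited curves would overstate tracer affinity, capacity, or both.

I will therefore redo the tacrine-free saturation curve at 15 hours, expecting a Kd of roughly 10 nM. Alongside it, I will track concentrations below, near, and above Kd through the first hour and at 3, 6, 9, 15, and 21 hours. I want nonzero plateaus that agree with that curve, since unending loss would point to inactivation.

Tacrine needs its own validation because it can conceal the overshoot while slowing equilibration. I will start at 21 hours and compare adding the ligands together with adding them sequentially. If the curves differ, I will extend the incubation while watching receptor stability. She gets the constants once they converge.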